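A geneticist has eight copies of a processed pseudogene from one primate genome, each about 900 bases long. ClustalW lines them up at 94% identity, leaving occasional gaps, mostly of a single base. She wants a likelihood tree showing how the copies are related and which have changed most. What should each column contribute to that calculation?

Begin with two copies that independently gain a base at neighboring positions. Their true alignment needs two columns, each containing one insertion.

An aligner pays for gaps, so it may score better by stacking those bases in one column. Overall identity barely changes.

Now compute the likelihood. A column-wise indel model allows only one insertion, so it must either group those copies or invoke an older insertion followed by deletions. Both histories can mislead. Treating gaps as missing instead gives each gapped tip a conditional likelihood of one for all four bases, discarding the gap pattern, whether real or false.

Hence, informally, net benefit = true gap signal − false signal from alignment.

High identity does not ensure that the second term is smaller. Around 94%, it can slightly exceed the first. She should therefore infer branching order with gaps as missing. For relative amounts of change, she should also fit the indel model, whose normalized branch score error can remain roughly a tenth lower.

The argument does not fix these sizes, and evidence for them is narrow. She can check by simulating matching families, realigning them without their gaps, and scoring both treatments against the generating trees.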